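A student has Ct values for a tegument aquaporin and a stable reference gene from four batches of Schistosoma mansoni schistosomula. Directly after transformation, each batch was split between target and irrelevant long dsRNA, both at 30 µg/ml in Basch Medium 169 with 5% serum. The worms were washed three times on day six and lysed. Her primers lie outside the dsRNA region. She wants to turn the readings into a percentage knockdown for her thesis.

Use the ordinary ΔΔCt calculation and take its answer at face value. With efficient primers, product doubles every cycle, so a sample retaining a fraction f of its transcript crosses threshold −log2(f) cycles later. Subtracting the reference Ct corrects for input and gives ΔCt. Subtracting the paired control's ΔCt then gives the delay d. Hence f = 2^(−d), and percentage knockdown is 100 × (1 − 2^(−d)). A two-cycle delay, for example, means 75%. Average d over the batches, find its confidence interval, and convert both.

That number would understate how well a gene can be silenced if the worms had been electroporated and washed at the outset. New schistosomula acquire long dsRNA mainly through sustained exposure, probably by feeding. Without it, tegument knockdown is around half and gut knockdown is negligible, compared with over three quarters after soaking. Findings on this vary between laboratories, so compare the two locally before switching protocols.

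Her washes came on day six, after the exposure was complete. They merely cleaned the sample, and she needs no correction or extra delivery experiment.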